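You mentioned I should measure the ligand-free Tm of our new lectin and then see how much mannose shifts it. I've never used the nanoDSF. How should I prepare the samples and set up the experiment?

Run the lectin alone and with a mannose dilution series, all together in the same buffer. NanoDSF follows intrinsic fluorescence, so you need no dye, but check that the sequence contains tryptophan. Tyrosine alone can work, with a weaker signal.

Dialyse into something like 20 mM HEPES, 150 mM NaCl, pH 7.5, and keep the dialysate for dilutions. Include any metals your lectin needs, such as 2 mM calcium chloride for a C-type. If you eluted it with sugar, use several buffer changes, since leftovers will inflate your ligand-free Tm. Spin for 10 minutes at about 15,000 g, then adjust to 1 mg/mL.

Stray metal, such as zinc, can also survive purification and may raise Tm. If your lectin needs no metal, check by treating half your protein, buffer and sugar stock separately with buffer-equilibrated Chelex (50 mg/mL, one hour). Remove the resin, recheck pH and concentration, and melt beside untreated samples, with and without mannose. If Tm clearly drops, and 1 mM EDTA does the same, use treated material throughout and say so.

Make 200 mM D-mannose in the same buffer and prepare about ten twofold dilutions. Mix each 1:1 with protein, giving 0.5 mg/mL lectin and roughly 0.2 to 100 mM sugar, since monosaccharide binding is often millimolar. Include protein without sugar, mannose without protein, and protein with 100 mM of an expected nonbinder, such as galactose, to reveal nonspecific stabilisation. Make 40 µL of each for triplicates and leave for 15 minutes at room temperature.

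Dip each capillary to draw up about 10 µL, avoiding bubbles and fingerprints in the middle. Run the discovery scan, adjust the excitation power until all protein samples are in the recommended range, then heat from 20 to 95 °C at 1 °C per minute. Record aggregation too, if available. A protein-only pilot is worthwhile before you mix the whole series.

Take Tm from the first derivative of the 350/330 nm ratio and subtract the sugar-free value. Replicates should agree within about 0.5 °C, and binding typically gives a dose-dependent rise of a few degrees. It needn't plateau, so don't read the midpoint as a Kd. If the ratio shows no transition, inspect each wavelength separately. If there is no shift, try a mannose oligosaccharide, which may bind much more tightly.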